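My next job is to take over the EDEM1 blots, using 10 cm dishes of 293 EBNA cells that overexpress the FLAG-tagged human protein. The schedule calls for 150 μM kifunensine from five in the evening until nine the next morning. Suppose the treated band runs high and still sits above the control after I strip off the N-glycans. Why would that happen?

I should rerun both denatured lysates with and without PNGase F on one gel, using extra enzyme and adjacent, evenly loaded digests. Leftover glycans need excluding first.

EDEM1 can keep a real gap after this treatment, and the reason is unknown. The drug might delay signal sequence removal, or the protein might acquire a modification that PNGase F leaves intact. Mobility cannot distinguish those.

If the gap closes, I will assign it to N-glycans. If it outlasts complete digestion, I will report an additional contributor and leave its identity open.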